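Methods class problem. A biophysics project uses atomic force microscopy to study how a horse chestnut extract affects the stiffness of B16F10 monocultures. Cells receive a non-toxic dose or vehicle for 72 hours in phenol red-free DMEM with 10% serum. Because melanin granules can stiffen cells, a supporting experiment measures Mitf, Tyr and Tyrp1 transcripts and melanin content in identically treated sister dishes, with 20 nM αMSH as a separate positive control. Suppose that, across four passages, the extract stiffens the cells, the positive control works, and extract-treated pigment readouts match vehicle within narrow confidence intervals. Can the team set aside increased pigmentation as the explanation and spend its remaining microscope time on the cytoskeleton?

Your argument needs the sister dishes to represent the cells you indent, the assays to be capable of detecting extra pigment, and a flat readout to mean that each cell carries no more melanin than before. The first two are well covered. The dishes receive identical treatment, the result holds over four passages, and the αMSH response shows that these cells can still increase pigmentation and that you can detect it. Narrow intervals also make this an informative negative, because they bound any increase you might have missed.

The last step deserves the most pressure. The extract could stabilise or activate tyrosinase without changing transcription, or reduce melanosome export so that granules accumulate despite normal synthesis. Either could stiffen cells while Mitf, Tyr and Tyrp1 stayed flat. Both, however, would raise the melanin content of the cells, which you measured directly. Optical interference is a poor escape too, since there is no phenol red, and any colour carried over from the extract would tend to inflate apparent melanin rather than conceal it.

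Could the dish average hide a few heavily pigmented, stiff cells? To shift the stiffness of the sampled population appreciably, they would have to be reasonably common, and their extra pigment would then appear in the bulk measurement unless other cells happened to lose a matching amount. Nothing here suggests that coincidence, and a non-toxic dose gives little reason to suspect selective loss of pigmented cells. Existing granules might instead move beneath the probe, but that would be redistribution of the same pigment, governed by microtubules, actin and their motors, so it already belongs within your proposed follow-up.

Increased pigmentation is therefore very unlikely to explain the stiffening under these conditions. You can set it aside and spend the remaining microscope time on the cytoskeleton as planned.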